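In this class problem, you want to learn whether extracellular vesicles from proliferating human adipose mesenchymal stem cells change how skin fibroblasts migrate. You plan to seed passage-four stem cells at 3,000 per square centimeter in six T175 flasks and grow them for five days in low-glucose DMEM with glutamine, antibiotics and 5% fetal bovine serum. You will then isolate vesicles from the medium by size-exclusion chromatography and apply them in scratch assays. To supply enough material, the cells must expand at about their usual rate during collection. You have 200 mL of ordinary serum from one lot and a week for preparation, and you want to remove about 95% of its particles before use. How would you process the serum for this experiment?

How much serum do I need? Six flasks at 30 mL hold 180 mL, and 180 × 0.05 = 9 mL of serum per fill. I can therefore afford both dilution and a pilot.

Would an overnight spin of neat serum do? Its viscosity and density slow sedimentation, so I doubt it would remove 95% of particles. Dilution eases both problems, although buoyant lipoproteins will remain and can register as particles.

Would a 100 kDa ultrafilter be better? It should clear particles more thoroughly, but it also retains large attachment proteins, carrier-bound growth factors and much of the albumin. Sparse cells that must expand for five days in only 5% serum could stall in that filtrate. Polyethylene glycol precipitation would instead leave polymer in the culture.

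Could spinning also impair growth? It could, but most soluble protein stays in the supernatant, making it the smaller risk. Can I leave the cleanup to chromatography? No, because bovine and human vesicles elute together.

What will I do, then? I would dilute 30 mL of serum with 270 mL of DMEM and spin at 110,000 × g for 18 hours at 4 °C. I would collect the upper four fifths without disturbing the loose bottom layer, giving 300 × 0.8 = 240 mL. I would filter this at 0.22 µm, dilute it with an equal volume of DMEM to a nominal 5% serum, and add glutamine and antibiotics.

I am moderately confident of near-normal growth, but less sure of reaching 95% removal. During the preparation week, I would therefore count particles before and after processing at matched dilution, respinning if necessary, and run a five-day growth comparison against untreated serum at the planned seeding density.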